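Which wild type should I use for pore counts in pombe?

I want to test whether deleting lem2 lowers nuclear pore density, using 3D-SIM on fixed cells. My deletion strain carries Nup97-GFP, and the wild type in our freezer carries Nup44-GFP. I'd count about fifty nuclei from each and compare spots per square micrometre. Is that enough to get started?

Get Nup97-GFP into a wild type first. In this assay, strains with different tagged nucleoporins give reproducibly different counts, which could pass for a deletion phenotype. Whether the tags report pores differently or the strains really differ is unresolved.

Image the matched control in every experiment, and divide each nucleus's density by that control's mean. Crowded pores get undercounted even with one marker, so also measure total nuclear fluorescence per surface area in unreconstructed images. If only the count drops, report fewer detected spots and leave out any claim of pore loss.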